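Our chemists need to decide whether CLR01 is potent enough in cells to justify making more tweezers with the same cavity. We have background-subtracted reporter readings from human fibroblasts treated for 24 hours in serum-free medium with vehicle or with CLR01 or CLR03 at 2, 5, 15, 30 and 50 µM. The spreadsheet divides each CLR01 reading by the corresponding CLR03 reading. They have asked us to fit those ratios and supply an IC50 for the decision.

The two highest ratios have 30 and 50 µM CLR03 in their denominators. In serum-free fibroblasts, this analogue can depress viability above 16.7 µM, whereas CLR01 is tolerated through 50 µM. The consequence for the IC50 follows from how a well generates signal.

1. Write the vehicle signal as N × s, where N is cell number and s is output per cell.
2. Let CLR01 preserve the cells but leave a fraction r of their output. Its signal is N × s × r, and the IC50 is the dose where r = 0.5.
3. Let CLR03 leave output per cell unchanged but preserve only a fraction v of the cells. Its signal is N × s × v.
4. Divide the two. The spreadsheet contains r/v, which approximates r only when v is near 1. If r were 0.5 and v were 0.8, true inhibition of one half would appear as about 38%. As v falls with dose, the curve flattens and reaches 0.5 late or never, so the chemists could abandon a useful scaffold.
5. Find where v stays near 1. Titrate both compounds with the original batches, density, medium and timing, sampling several doses from 15 to 50 µM. Count nuclei as well as reading MTT, which reflects metabolism. Require 90% of vehicle for each compound. This check matters because the 16.7 µM boundary has little evidence behind it.
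6. Recover r by dividing CLR01 readings by vehicle at every tolerated CLR01 dose, and fit the IC50 to those values. Correcting the old ratios by cell count is unreliable, because stressed survivors may also change s.
7. Assess the cavity's contribution from equal, tolerated doses, provisionally 2, 5 and 15 µM, after confirming that CLR03 resembles vehicle in signal and cell number.

Send the chemists the refitted IC50 together with the range where specificity was tested. If inhibition begins above that range, these data cannot yet credit it to the cavity.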